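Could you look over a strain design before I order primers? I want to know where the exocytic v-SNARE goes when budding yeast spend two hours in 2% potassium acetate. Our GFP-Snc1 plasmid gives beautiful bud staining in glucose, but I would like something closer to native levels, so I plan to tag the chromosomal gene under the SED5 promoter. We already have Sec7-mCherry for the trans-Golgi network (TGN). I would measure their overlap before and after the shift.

Order primers for SNC2. Your bright Snc1 buds largely reflect overexpression. Under the SED5 promoter, GFP-Snc1 starts faint and becomes diffuse in nearly every acetate-starved cell, which would wrongly suggest that almost no compartment holds the v-SNARE. For unknown reasons, identically tagged Snc2 stays bright on a few enlarged TGN puncta.

Put one GFP at the Snc2 N-terminus, at its own locus under the SED5 promoter. Build your Snc1 strain alongside it, since evidence for the difference comes from one background.

Mark the TGN with the integral membrane protein Drs2, carrying three C-terminal mCherry copies. Starvation lowers Golgi PI4P and releases some peripheral proteins, so Sec7 would need validation first.

Check for four to six TGN puncta in growing cells, then image early and late in acetate, expecting one to three. Collect whole-cell stacks about every ten seconds, and count cells with foci in each channel before calculating overlap. Snc2 and Drs2 each overlap with the early TGN protein Tlg2, but you must confirm their overlap with each other.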